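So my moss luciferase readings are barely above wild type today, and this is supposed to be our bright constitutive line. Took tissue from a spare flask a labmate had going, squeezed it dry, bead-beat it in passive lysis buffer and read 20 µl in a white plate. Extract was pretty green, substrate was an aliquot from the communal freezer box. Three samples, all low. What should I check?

My first suspect is the communal substrate, followed by the borrowed culture. Check in this order:

1. Confirm the substrate matches your luciferase, then compare it with fresh reagent on a known positive lysate. Firefly needs ATP and magnesium as well as luciferin. Read immediately, and if both fail, check the reader settings.
2. Ask your labmate about the flask's line, age and treatment. Compare it with verified, week-old protonema.
3. Bead-beating can overheat luciferase. Grind tissue frozen, add cold buffer, spin and assay promptly.
4. Green extract absorbs light, though rarely enough to erase a bright signal. Try a tenfold dilution, where a much smaller than tenfold drop above background suggests quenching.

If verified tissue stays dark with working reagents, restart the line from its backup.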